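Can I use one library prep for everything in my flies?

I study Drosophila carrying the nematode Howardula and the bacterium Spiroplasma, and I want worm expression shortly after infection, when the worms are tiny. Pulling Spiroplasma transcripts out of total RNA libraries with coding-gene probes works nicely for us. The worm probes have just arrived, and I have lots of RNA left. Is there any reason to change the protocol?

Yes. Put an aliquot through poly(A) selection before making the worm libraries, and stick with total RNA for Spiroplasma. Getting 90% coding reads from a bacterium doesn't predict how a nematode will behave. Without selection, multimapping rRNA can swamp the capture, leaving 20-30% of worm-mapped reads usable instead of around 50%. With worms that small, assume 20%.

Not every lab sees this, so try both preps on your weakest infection. Map to fly, worm, and bacterium together, leave multimappers in, and compare the coding and rRNA fractions before committing.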